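A microbiologist would naturally assume that if indole protects normal bacteria from an antibiotic, but fails to protect a mutant, the missing gene is required. However, mutations can move the protective dose up or down, for reasons still uncertain. Another dose may restore protection.

An enzymologist might equally dismiss a new RNA-making enzyme that performs badly in the standard alkaline buffer, although it would thrive in mild acid. Both have judged unlike candidates at a setting that suits just one.

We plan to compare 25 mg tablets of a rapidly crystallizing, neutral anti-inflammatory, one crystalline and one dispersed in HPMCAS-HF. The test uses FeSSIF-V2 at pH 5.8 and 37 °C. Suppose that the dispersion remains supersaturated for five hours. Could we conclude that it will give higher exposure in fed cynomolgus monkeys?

Here too, a single inherited setting supports a broad verdict, which may reverse when that setting shifts.

| Part | Bacteria | Enzymes | Tablets |
|---|---|---|---|
| Candidates | Parent, mutant | Standard, new | Crystals, dispersion |
| Setting | Indole dose | Alkaline buffer | pH 5.8 |
| Error | Protection missed | Output underrated | Exposure overpredicted |

The direction comes from particular facts. Fed monkeys reportedly have intestinal pH values of 5–6, and HPMCAS-HF barely dissolves at the acidic end, probably allowing trapped drug to crystallize. We therefore need the animal's whole range, rather than the product's optimum.

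Supersaturation at 5.8 can coexist with very poor release at 5.0–5.5. Repeat the comparison in triplicate at pH 5.0, 5.5, 5.8 and 6.0, measuring crystalline solubility in each and examining residues by diffraction. If the dispersion gets no higher than that solubility at 5.0–5.5 and crystals appear, warn that fed exposure may be lower and much later.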